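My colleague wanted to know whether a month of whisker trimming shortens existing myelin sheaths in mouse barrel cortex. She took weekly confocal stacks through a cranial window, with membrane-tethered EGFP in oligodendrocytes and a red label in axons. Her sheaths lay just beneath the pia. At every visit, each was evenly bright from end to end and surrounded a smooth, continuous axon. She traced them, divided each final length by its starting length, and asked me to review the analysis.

The natural first choice is to trace the confocal stacks and normalize to baseline, and here that choice is right.

Confocal lengths become doubtful when a sheath has lost its axon. Such a sheath can turn into bright pieces linked by thin, dim membrane, which two-photon imaging detects but confocal imaging can miss. Subtracting the apparent breaks then probably exaggerates the loss. Her sheaths, however, kept their axons and stayed uniformly bright at every visit. They were also superficial, where confocal imaging shows healthy myelin well. There are no apparent breaks in which membrane could be hiding.

She can finish the work with the stacks she has:

1. Keep sheaths that run roughly parallel to the pia, so that projection does not foreshorten them. Apply the same selection rule to trimmed mice and untrimmed controls.
2. Save each starting trace and align it to the later stacks using neighboring structures, confirming that the same sheath is being followed.
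3. Trace from one tip to the other on projections of about eight slices. Consult individual slices wherever another process crosses the sheath or obscures an end.
4. Calculate percent remaining as 100 × current length / baseline length. Values below 100 indicate shortening, and values above 100 indicate extension, within the precision of the tracing.
5. Summarize the changes for each mouse and compare trimmed animals with controls, since sheaths from one animal are not independent.

The placement of the tips deserves most of her attention, because that is where a continuous sheath gains or loses length. She should also describe the outcome as length alone, since EGFP tracing does not measure compaction.

I would approve her measurement as it stands. She has no reason to repeat the imaging on another microscope or to present these values as lower bounds.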